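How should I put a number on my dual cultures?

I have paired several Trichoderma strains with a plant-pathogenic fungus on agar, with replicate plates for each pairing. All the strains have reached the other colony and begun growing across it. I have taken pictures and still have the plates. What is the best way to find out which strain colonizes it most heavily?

Best answer: Most people would trace the overgrown area, but that misses Trichoderma creeping along the agar under the colony or growing more thickly over the same patch. Measure its DNA instead.

Collect all mycelium inside the pathogen's outline, right down to the agar. Weigh, freeze and homogenize each harvest, then extract a weighed portion. Run absolute qPCR against known standards, using Trichoderma-specific primers whose target has equal copy number across strains. Scale up for dilution and the fractions extracted and assayed, then compare log10 copies per colony, with plates as replicates.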